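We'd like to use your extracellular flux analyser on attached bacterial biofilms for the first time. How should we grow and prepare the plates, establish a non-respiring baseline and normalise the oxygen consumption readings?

Grow thin biofilms directly in the analyser's microplate, use fixed biofilms as the baseline and normalise to a parallel plate. Assuming a 96-well Seahorse format:

1. Seed 100 µL per well at OD600 0.001, 0.01 and 0.05, leaving the corners as sterile blanks. Compare 4, 8 and 24 hours of humidified growth. The sensor descends to about 200 µm above the base, so thick films get disturbed and exhaust the oxygen.

2. Hydrate the cartridge overnight at 37 °C without CO2.

3. Fix baseline wells with 4% formaldehyde for 30 to 60 minutes in a hood, sealing live wells against vapour. Wash three times and confirm killing by plating spares. Antibiotics and azide can leave residual respiration. Some established biofilms need several percent azide, far above preservative doses, so titrate it against fixed wells before relying on it.

4. Rinse all wells gently twice and add 180 µL of warm, defined medium with a carbon source. Use six wells per condition.

5. Start with cycles of two minutes mixing and three measuring. Fixed wells should read close to the blanks.

6. Subtract the baseline and divide by CFU from dispersed parallel wells, or by protein if clumps persist. Growth on the walls inflates both, so use confocal biovolume of the base for strains that form rings.

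Inspect the raw oxygen traces before trusting the rates. If oxygen bottoms out or fails to recover between cycles, use younger biofilms or shorter measurements.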